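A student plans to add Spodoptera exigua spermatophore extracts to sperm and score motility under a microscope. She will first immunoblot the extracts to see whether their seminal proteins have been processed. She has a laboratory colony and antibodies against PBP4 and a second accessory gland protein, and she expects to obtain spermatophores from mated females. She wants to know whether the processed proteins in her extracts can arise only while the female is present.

Question 1. How do the bands in a dissected sample arise?

The male's proteins enter a spermatophore that forms against female tissues and secretions. Either sex could supply the enzymes that cut them, so these bands cannot answer her question.

Question 2. What should she collect?

She should gently remove the female five minutes after coupling begins, leave the male alive, and collect the spermatophore once he completes it outside his mate. She should blot it beside virgin male accessory glands, her reference for the proteins before transfer.

Question 3. Will this extract be unprocessed?

No. PBP4 is cleaved even in externally completed spermatophores. Why does that happen? A male protease is likely, though female secretions picked up during coupling could supply or activate the enzyme. Her decision is the same either way, since both mean that the female need not stay. She should check the second protein on the same blot, and use virgin glands whenever the motility assay calls for material in its state before transfer.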